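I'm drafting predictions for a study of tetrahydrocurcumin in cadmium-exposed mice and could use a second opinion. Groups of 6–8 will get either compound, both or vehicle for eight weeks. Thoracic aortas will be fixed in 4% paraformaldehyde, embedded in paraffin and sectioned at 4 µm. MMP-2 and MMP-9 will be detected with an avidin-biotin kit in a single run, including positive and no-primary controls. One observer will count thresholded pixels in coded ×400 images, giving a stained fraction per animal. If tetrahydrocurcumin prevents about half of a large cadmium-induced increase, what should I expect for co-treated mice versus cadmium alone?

Fixation and paraffin processing can mask epitopes and shrink the wall, but they act on all groups alike, and the positive control checks that detection works. The avidin-biotin reagents can reveal endogenous biotin, residual blood can contribute peroxidase activity, and an anti-mouse secondary, if used, can bind tissue immunoglobulin. To obscure the effect, this background would have to rival a large induced signal. Aorta has little biotin compared with liver or kidney, and the no-primary sections would expose all three sources. Cadmium remaining in the tissue should not disturb detection after fixation and extensive washing.

Inconsistent thresholding could shift the stained fraction. With one staining run, one observer and coded images, however, it should add scatter without favouring a group, and is unlikely to match half of a large increase. A single threshold fixed from the controls would reduce it further.

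Thresholded area is also not proportional to protein amount, since it saturates once most of the wall is positive. Unless staining is that heavy, this should affect the apparent size of the reduction while preserving its direction.

Co-treated mice should therefore show lower MMP-2 and MMP-9 stained fractions than mice given cadmium alone, while remaining above vehicle controls, roughly midway between the two. As an illustration only, values of 5% for vehicle and 25% for cadmium would put co-treatment near 15%. Tetrahydrocurcumin alone should resemble vehicle. The prediction concerns immunoreactive protein, since staining does not establish enzyme activity.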